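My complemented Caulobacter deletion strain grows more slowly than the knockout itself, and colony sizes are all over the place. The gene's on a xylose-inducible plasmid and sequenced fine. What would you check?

My best bet is that you're making too much of the protein, and the big colonies are suppressors that have reduced or lost expression. Pxyl on a multicopy plasmid can far exceed native levels, and it removes any cell cycle control of transcription. The other main candidates are the burden of the vector and its antibiotic, or a secondary mutation in that particular transformant.

To separate these, transform the knockout afresh and select on PYE with 0.2% glucose and no xylose. Spot tenfold dilutions of three independent transformants on selective PYE with glucose, no sugar, and 0.003%, 0.03% and 0.3% xylose. Include the knockout and wild type carrying empty vector, and read after two to three days at 30°C.

If growth worsens as xylose rises, it's dosage, so use the lowest level that rescues. Leaky expression alone may be enough. If empty vector also slows growth, check the antibiotic concentration (for kanamycin, usually 5 µg/ml in liquid and 25 µg/ml in plates) or change backbone. If fresh transformants grow well under your original conditions, discard the old isolate.

Meanwhile, restreak a few large and small colonies. Large ones that stay large, and small ones that keep throwing large ones, suggest suppressors, which your original sequencing wouldn't have shown. Look at cells by phase contrast after four to six hours of induction too, since filamentation or abnormal shapes would support toxicity.

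If even uninduced cells are sick, integrate a single copy at the xylX locus. If that still misbehaves, use the native promoter or restore the gene at its own locus, since timing may matter. Keep strains on glucose until the experiment, freeze them early, and resist picking the biggest colony.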